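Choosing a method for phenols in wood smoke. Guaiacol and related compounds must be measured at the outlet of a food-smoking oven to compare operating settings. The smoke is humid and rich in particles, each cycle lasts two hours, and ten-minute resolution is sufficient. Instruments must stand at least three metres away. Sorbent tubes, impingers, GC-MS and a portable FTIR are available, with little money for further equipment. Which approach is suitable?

I would collect ten-minute impinger samples at the outlet and analyse them by GC-MS. Impingers tolerate water and tar, and GC-MS separates guaiacol, its alkyl derivatives, syringol and the cresols. Only the sampling train needs to be near the oven, with the pump and flow meter three metres away downstream, where tubing losses do not matter.

Use a short glass or stainless steel probe leading to two ice-cooled impingers in series, each holding about 15 to 20 mL of ethanol or isopropanol, kept clear of ignition sources. Start at 0.5 to 1 L/min. Fine particles pass through impingers and carry some of the heavier phenols, so add a glass fibre filter after them and extract it with the liquid and probe rinse. Protect the pump with a drying and charcoal trap. If the impingers must also stand back, the line to them needs heating to about 150 °C.

Alternate two trains to obtain twelve samples per cycle, checking the flow each time because the filter loads up. Add an internal standard, ideally deuterated guaiacol, make up to a fixed volume and run on a 5% phenyl or wax column. Store extracts cold in amber vials.

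In a pilot cycle, analyse the second impinger separately. If it holds more than about 10% of the total, lower the flow or add a third. Include a blank and a spike recovery, then run at least three cycles per setting in random order, with the same wood batch and moisture. Record exhaust flow too, since a damper change can alter concentration simply by dilution.

Sorbent tubes are better if the smoke proves light or can be diluted with dry air, but otherwise water and tar make them unreliable. The FTIR will struggle to distinguish similar phenols against so much water, although with a heated, filtered line it is useful for following carbon monoxide and checking that cycles repeat.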